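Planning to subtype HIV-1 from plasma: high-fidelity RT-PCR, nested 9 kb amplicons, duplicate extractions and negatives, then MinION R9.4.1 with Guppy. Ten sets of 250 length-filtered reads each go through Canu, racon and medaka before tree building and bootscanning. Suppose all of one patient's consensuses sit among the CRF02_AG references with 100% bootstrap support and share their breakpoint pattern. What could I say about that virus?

Let's imagine that the call turns out wrong despite clean negatives and matching duplicates, and walk backwards from the tree.

We first reach base-calling. R9.4.1 reads carry several percent error, and the systematic part survives polishing and recurs in all ten sets, so their agreement can't expose it. But at 250 reads we'd expect roughly a few errors per thousand bases or fewer, mostly homopolymer indels. Subtypes differ by roughly 10% or more. To mislead us, errors would have to mimic another lineage at many informative sites and reproduce its breakpoints. That isn't credible, although they could matter for apparent frameshifts or very close transmission links.

Next we reach amplification. A 9 kb nested product may descend from few templates, and primers can favour one strain, so both extractions could miss a second virus. Consensus building would hide it further. This needs a dual infection, which nothing here suggests, and even then the CRF02_AG we recovered would still be present.

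Finally we reach the plasma tube. If it was mislabelled or contaminated before we split it, the duplicates would agree and the negatives would stay clean. This is the most plausible route to a wholly wrong answer, but it is unlikely with ordinary sample tracking. We can check that the sequence isn't nearly identical to another sample's and that it matches any earlier clinical genotype.

So we can say that the patient's predominant amplified virus is CRF02_AG, the established circulating recombinant of subtypes A and G, with no evidence of further recombination across the sequenced region. Clustering within the references and sharing their breakpoints together make that a sound assignment. It doesn't exclude minority strains or establish who infected whom, but the subtype needs no confirmation on another platform.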